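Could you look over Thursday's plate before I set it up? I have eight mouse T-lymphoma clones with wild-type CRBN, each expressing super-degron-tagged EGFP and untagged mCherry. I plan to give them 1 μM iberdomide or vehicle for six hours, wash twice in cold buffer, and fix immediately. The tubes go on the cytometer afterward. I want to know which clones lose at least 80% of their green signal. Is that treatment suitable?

The green signal in each tube reflects the balance of EGFP synthesis and CRBN-dependent degradation up to the moment of fixation. Iberdomide shifts that balance strongly toward degradation.

A dose like yours causes trouble when living cells are washed and expected to regain the protein. After 0.1–1 μM, their signal climbs at 3 h and slips back by 6 h, which is why recovery experiments start near 10 nM. Your cells are fixed as soon as treatment ends, so they have no recovery period for the dose to spoil. Go ahead with 1 μM.

Give each clone its own vehicle well with matched solvent, and fix all samples identically, including nonfluorescent parental cells for background. Gate on mCherry-positive cells and use geometric means to calculate (EGFP − background)/mCherry. Divide each treated value by that clone's vehicle value, and keep clones at or below 0.20.

A responsive clone should retain somewhat under a tenth of its signal, so your cutoff leaves a comfortable margin.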